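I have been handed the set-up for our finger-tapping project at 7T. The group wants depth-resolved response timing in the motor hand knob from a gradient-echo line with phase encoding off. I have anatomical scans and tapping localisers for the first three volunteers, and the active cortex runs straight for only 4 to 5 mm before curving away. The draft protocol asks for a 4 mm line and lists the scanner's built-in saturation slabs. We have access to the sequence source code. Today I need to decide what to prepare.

Most people would park two built-in slabs 4 mm apart, but head-covering slabs have such soft edges that I could get double that width or more, mixing in curved cortex. I could step down from +4 mm, into overlap if centre signal allowed. The gap needed varies between scanners, though, and the practical limit is about 6–9 mm. Forcing 4 mm would saturate much of my own line.

I therefore need four custom Shinnar–Le Roux bands. Edge width goes roughly as thickness over time-bandwidth product, so thin bands should define the line. I will put two 15 mm bands 3 mm apart, with product 19, duration 7.8 ms and flip angle 110°. Two 120 mm bands (product 2.7, 3.8 ms, 120°) will suppress the rest, with their edges kept away from the line. I will use root flipping to lower peak power and a TR near 250 ms for SAR.

That should give about 4 mm, but the recipe comes from one scanner. Each session, I will check width, centring and fat on a saturated, phase-encoded image.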